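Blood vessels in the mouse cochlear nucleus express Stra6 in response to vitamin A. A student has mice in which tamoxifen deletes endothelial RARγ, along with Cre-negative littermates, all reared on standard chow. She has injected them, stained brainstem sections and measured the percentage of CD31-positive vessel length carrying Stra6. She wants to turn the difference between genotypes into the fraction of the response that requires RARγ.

Write the control signal as B + I, baseline plus dietary induction. If a fraction d of induction requires RARγ, knockouts show B + (1 − d)I + L, where L is expression left from before deletion. The genotype difference divided by I is therefore d − L/I. Leftover expression understates dependence, just as though other receptors were compensating.

Chow induces Stra6 before tamoxifen, and expression can linger for weeks, so waiting does not reliably remove L. Instead, prevent it by deleting before inducing.

Feed a vitamin A-free diet from embryonic day 14 through nursing and weaning, monitoring growth. At four weeks, give both genotypes 2 mg tamoxifen intraperitoneally daily for three days. Restore 14,000 IU/kg vitamin A at five weeks and collect at six. Refeeding supplies I, without which there is nothing to compare.

Mice of each genotype kept depleted supply B. Refed minus depleted signal is now I in controls and (1 − d)I in knockouts, giving:

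d = 1 − (knockout induction / control induction).

Confirm deletion, low depleted signal and control recovery. This d describes induction, and maintenance may differ.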